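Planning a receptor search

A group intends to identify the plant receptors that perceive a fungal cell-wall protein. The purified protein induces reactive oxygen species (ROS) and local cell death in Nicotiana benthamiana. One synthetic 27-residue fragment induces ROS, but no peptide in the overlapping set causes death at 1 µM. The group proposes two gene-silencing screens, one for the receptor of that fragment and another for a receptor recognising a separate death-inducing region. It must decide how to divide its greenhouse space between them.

The second screen rests on an unproven epitope. A segment can induce only ROS as a free peptide yet kill as a carrier fusion, so one region might explain both responses. This behaviour is known from a single elicitor family and should be checked directly before space is allocated.

Express the 27-mer, with and without four native flanking residues per side, behind His-tagged maltose-binding protein (MBP) in E. coli. Purify on nickel resin, retain the carrier and verify the masses. Titrate the full-length fusion from about 1 nM to 1.5 µM and choose one dose well above its half-maximal concentration. Infiltrate the fragment fusions, free peptide, full-length fusion and identically purified MBP side by side, scoring days two to five in three independent experiments.

If a fragment fusion kills, scan it with alanine, using fusions for death and peptides for ROS. Shared essential residues, confirmed in the whole protein, favour starting with one screen. If the intact fragment fusions repeatedly resemble MBP while the full-length fusion kills, map with longer fusions before assuming a second receptor.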